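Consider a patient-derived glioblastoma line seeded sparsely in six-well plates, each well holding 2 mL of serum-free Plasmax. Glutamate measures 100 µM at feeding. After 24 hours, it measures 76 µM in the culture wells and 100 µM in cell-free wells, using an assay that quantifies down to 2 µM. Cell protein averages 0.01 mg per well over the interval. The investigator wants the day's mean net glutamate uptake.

An endpoint calculation fails when the nutrient runs out before collection. Established glioblastoma monolayers can consume the glutamate in physiological medium within about 3 hours and then go some 21 hours with almost none. A next-day sample in that case reveals only how much was supplied, and the rate must come from the first hours after feeding.

Here, 76 µM remains, far above the assay's floor. These few cells had glutamate available all day, so the ordinary difference calculation applies. The cell-free wells did not change, and no correction is needed.

The concentration fell by 24 µM in 24 hours, or 1 µM per hour. Multiplying by 2 mL gives 2 nmol per hour, and dividing by 0.01 mg gives a mean net uptake of 200 nmol per hour per mg. This value can be reported as it stands.

Accounts of clearance speed vary from one laboratory to another. Whenever the line, density or volume changes, check again that ample glutamate remains at collection.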